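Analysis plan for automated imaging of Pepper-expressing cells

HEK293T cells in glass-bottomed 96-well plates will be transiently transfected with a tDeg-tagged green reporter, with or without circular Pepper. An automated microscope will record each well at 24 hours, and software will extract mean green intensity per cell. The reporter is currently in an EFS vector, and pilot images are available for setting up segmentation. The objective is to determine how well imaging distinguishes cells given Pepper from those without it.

Select the reporter's promoter before fixing any intensity threshold, starting with UbC and comparing miniCMV with it. The reporter stays dark only within an expression window. EFS can exceed that window, apparently because synthesis outstrips degradation. Shortening the exposure dims both groups and cannot restore the lost contrast.

Each promoter, including EFS, will be imaged with and without Pepper at identical settings and comparable aptamer expression. Cells will be segmented independently of green fluorescence so that dark cells are counted. Activation will be mean cellular intensity with Pepper divided by that without. Any autofluorescence subtraction will be declared, as it increases this ratio.

We will adopt the promoter with the greatest activation among those giving nearly dark controls and usable signal. For planning, we assume approximately tenfold for UbC, sixfold for the lower-output miniCMV and twofold, with bright controls, for EFS. These values have limited support, from cytometry of a four-copy reporter, so the imaging comparison takes precedence. Thresholds will then be set from the chosen construct's Pepper-free wells.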